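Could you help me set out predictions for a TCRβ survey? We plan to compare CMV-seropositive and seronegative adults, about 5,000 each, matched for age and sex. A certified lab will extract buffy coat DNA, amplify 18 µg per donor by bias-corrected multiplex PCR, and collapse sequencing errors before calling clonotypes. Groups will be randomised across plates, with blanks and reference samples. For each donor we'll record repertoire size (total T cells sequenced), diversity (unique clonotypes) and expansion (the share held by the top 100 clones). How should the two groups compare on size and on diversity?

CMV drives large, persistent expansions of a limited number of memory clones, especially among CD8 cells. These mostly add to the T cell pool, leaving the many rare clones that supply most of its diversity largely in place.

Could the number of T cells sequenced simply reflect how much sample went in? That would distort the comparison if input or recovery differed by serostatus, but every donor contributes 18 µg, roughly 2.7 million cells' worth, and randomisation spreads technical variation across both groups. With 5,000 donors each, a difference in counts will reflect a real difference in the T cell fraction of blood leukocytes.

As a rough illustration, suppose that T cells make up 20% of leukocytes and CMV expansions add 15% to their number. A fixed DNA input would then contain about 12% more T cells, while sampling of the pre-existing repertoire would fall by only about 3%. The extra cells would contribute very few new clonotypes, because they are copies of a small set.

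You should therefore predict that seropositive donors will have a modestly larger repertoire size, with a clearly greater share in the top 100 clones, but a similar or slightly lower number of unique clonotypes. Individuals will overlap widely, but at any given repertoire size, seropositive donors will be less diverse on average.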